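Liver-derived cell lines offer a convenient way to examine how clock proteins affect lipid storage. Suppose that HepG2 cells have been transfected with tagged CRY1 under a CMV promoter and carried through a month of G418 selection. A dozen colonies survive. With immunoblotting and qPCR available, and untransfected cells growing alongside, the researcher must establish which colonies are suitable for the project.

The CRY1 signal in an established clone is what remains after weeks of feedback. Transgenic protein inhibits CLOCK-BMAL1, native CRY1 production declines, and the PER proteins that guard CRY1 against degradation become scarce. Total protein can settle below the untransfected level even while mRNA is more than ten times higher and targets are further repressed. Even a preliminary cut for increased protein can therefore lose useful colonies.

Apply two requirements. A colony must show full-length protein with the tag antibody, at any intensity. It must also show a reproducible drop in DBP mRNA, larger than the spread among controls grown in the same format. Calculate this as 2^(−ΔΔCt) with a reference gene outside glycolysis.

Seek supporting evidence in a diminished native CRY1 band, less PER1 and PER2, and more BMAL1. Where total CRY1 is low, check its mRNA for silencing and consider whether the tag hides the epitope.

No typical size of decrease is established, and clonal variation may contribute, so verify the pattern in several independent colonies.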